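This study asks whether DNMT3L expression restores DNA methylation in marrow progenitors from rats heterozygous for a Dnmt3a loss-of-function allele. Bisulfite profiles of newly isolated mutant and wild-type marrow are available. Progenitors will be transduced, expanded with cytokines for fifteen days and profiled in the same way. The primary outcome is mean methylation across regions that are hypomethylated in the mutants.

A conventional analysis would measure restoration from the newly isolated mutant level, but this would count any recovery caused by culture as a treatment effect. Mouse progenitors with working DNMT3A partly remethylate under cytokine expansion, probably through sustained expression of the enzyme, and these rats retain one intact allele. The mouse evidence is limited and may not transfer, so the rise will be measured here.

Regions will be locked using the uncultured profiles, with mutant mean M and wild-type mean W. A fifteen-day empty-vector pilot will supply the expected control, C, and the fraction recovered through culture, f = (C − M)/(W − M).

Power calculations will treat W − C as the largest plausible effect. At equal variance, this multiplies the conventional sample size by about 1/(1 − f)². Pending the pilot, we will provisionally assume f = 0.5 and reserve four times as many animals.

Each donor will contribute treated and empty-vector cultures, harvested together. We will test their difference and express restoration as (treated − C)/(W − C), using these concurrent controls. Wild-type DNMT3A will serve as the positive control.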